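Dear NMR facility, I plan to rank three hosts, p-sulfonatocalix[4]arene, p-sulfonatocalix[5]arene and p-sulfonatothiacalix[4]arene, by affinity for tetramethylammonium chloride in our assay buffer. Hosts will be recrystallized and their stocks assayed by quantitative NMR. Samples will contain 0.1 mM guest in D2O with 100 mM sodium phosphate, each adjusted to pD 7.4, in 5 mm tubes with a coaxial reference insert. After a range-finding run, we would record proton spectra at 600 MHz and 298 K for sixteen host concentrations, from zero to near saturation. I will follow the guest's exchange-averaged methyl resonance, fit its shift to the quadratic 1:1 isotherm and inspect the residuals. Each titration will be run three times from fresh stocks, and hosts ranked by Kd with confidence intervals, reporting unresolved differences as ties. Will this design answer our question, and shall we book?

Whether this titration can rank the hosts depends mostly on how the guest concentration compares with Kd. In dilute salt, sulfonated calixarenes can bind tetramethylammonium with Kd values of roughly tens of micromolar, which would put 0.1 mM guest toward the stoichiometric regime. Your buffer, however, supplies roughly 150 to 180 mM sodium, which screens the sulfonates and competes for the host. I would therefore expect rough values from a few tenths of a millimolar to several millimolar or weaker. That gives well-curved isotherms, and the quadratic fit would cope even near 10 micromolar.

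Does sodium competition spoil the comparison? It may affect each host differently, as may their protonation states, but you want affinity in this buffer, so those effects belong in the answer. Sodium exceeds guest more than a thousandfold and will not be depleted. A weak host might require tens of millimolar, adding appreciable ionic strength at the last points. However, pD is adjusted in every sample, and a host that much weaker than the others is unlikely to change rank through this bias.

I next compare exchange with the frequency separation. A bound shift of roughly 1 to 2 ppm corresponds to about 4,000 to 8,000 radians per second. With association at roughly a hundred million to a billion per molar per second and a Kd of 0.3 mM, dissociation occurs at least 30,000 times per second. I would expect one averaged peak, perhaps somewhat broadened. Twelve equivalent protons provide 1.2 mM of signal, which is ample, and range-finding would reveal troublesome broadening. The insert keeps the reference out of the host cavity, while quantitative NMR removes stock errors from water of crystallization.

None of these risks seems likely to distort the ranking, particularly with residuals inspected and unresolved differences reported as ties. I am fairly confident that the design will answer your question in this buffer, so go ahead and book as planned.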